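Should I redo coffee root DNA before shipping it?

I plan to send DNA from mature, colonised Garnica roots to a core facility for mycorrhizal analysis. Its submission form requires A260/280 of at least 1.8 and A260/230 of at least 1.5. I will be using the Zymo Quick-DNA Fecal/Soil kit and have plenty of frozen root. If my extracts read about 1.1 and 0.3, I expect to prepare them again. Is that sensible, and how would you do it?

Yes, prepare them again. There is a setting in which that would be wasted effort, namely your own presence-or-absence PCR. Extracts made from mature, colonised Garnica roots with this kit give the mycorrhizal band at those low readings, so for that purpose people should test dilutions, with and without added target DNA, before abandoning a sample.

Your facility, however, makes the ratios a condition of acceptance. An extract at 1.1 and 0.3 misses that condition however well it amplifies, so a PCR trial could not change your next move. It needs cleanup or replacement, and you have the root to replace it.

Use this procedure:

1. Grind the roots in a mortar under liquid nitrogen. The usual amount for the kit is 250 mg of ground root.
2. Add 2.3 mL of Tris-EDTA buffer, 6 µL of proteinase K at 20 mg/mL and 30 µL of β-mercaptoethanol, working in a fume hood.
3. Incubate for 60 minutes at 56 °C.
4. Incubate for another 30 minutes at 65 °C.
5. Centrifuge for 1 minute at 10,000 × g.
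6. Take the supernatant into the kit protocol in place of the BashingBead buffer step.
7. Finish the remaining kit steps, including the inhibitor-removal filter.
8. Read the absorbance and enter the ratios on the submission form.

In these roots, the complete procedure brings A260/280 to about 1.9 and A260/230 to about 1.6, which clears both of your limits. Those figures belong to the whole procedure, so follow all of it. Expect extraction to take roughly twice as long as with the kit alone. No improvement in detection has been established, but your reason for spending the time is to meet the specification.

Since you know the requirement in advance, use the longer procedure from the outset and ship the extracts that meet the facility's numbers.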